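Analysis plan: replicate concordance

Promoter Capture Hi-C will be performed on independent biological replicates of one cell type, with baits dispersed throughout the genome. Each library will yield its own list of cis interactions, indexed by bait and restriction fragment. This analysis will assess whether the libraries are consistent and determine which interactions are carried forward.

A quick intersection of fragment pairs could wrongly condemn sound libraries, because sparse sampling scatters a loop's calls across neighboring fragments. Exact concordance is caller-dependent, spanning under 10% (ChiCMaxima) to approximately 50% (GOTHiC), and higher values do not guarantee better loops. We will therefore derive a tolerance, provisionally 20 kb, from between-replicate distances to the nearest same-bait call. Interactions supported within it in every replicate will advance as regions too broad to specify individual enhancers. Both rates will be reported with denominators. As outcomes elsewhere are mixed, we will verify matches against overlaid bait profiles.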